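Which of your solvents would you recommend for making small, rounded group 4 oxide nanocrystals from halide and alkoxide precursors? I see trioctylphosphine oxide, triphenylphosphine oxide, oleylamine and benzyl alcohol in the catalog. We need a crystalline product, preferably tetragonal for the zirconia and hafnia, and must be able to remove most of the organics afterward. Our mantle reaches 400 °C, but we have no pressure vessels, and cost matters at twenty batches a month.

Trioctylphosphine oxide (TOPO) is the best fit. Heat 2 mmol each of chloride and isopropoxide in 10 g of dried TOPO at 340 °C for two hours under nitrogen to get rounded tetragonal zirconia of about 4 nm. For tetragonal hafnia, tip the premixed solids into TOPO already at 340 °C, under inert counterflow behind a hood shield. Ramping gives monoclinic rods, probably by nucleating early. Confirm by XRD.

Acetone washes remove free TOPO, but bound phosphorus species survive and leave phosphate on calcination. Recheck the phase after removing ligands. Budget about 200 g monthly, and buy one 99% lot, since technical grade varies.

Oleylamine is economical and good for titania, but offers less dependable zirconia shapes. Benzyl alcohol gives easily cleaned particles but normally needs an autoclave for zirconia and hafnia. Triphenylphosphine oxide is cheap but gives monoclinic hafnia even with hot addition, so test one zirconia batch before counting on savings.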